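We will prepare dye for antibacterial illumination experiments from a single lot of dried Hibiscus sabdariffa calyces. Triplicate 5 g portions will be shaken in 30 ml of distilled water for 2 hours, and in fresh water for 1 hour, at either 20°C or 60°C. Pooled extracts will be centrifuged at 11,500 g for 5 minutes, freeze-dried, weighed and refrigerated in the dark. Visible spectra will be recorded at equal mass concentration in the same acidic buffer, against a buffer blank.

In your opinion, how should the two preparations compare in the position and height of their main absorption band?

I start with the pigments, which are mainly delphinidin and cyanidin sambubiosides. Both dissolve readily in water, and reading them in the same acidic buffer removes pH differences that could otherwise change their colour.

Could 60°C alter them enough to give a different dye? Heat does degrade anthocyanins, but the calyces' own acids hold the extract at roughly pH 2.5 to 3, where they are fairly stable. Over three hours I would estimate a loss of roughly 5 to 20 percent. Moving the peak appreciably would require much more extensive destruction and browning.

I also wonder about dilution by other solids. Warm water may extract more pigment, but it also extracts more acids, sugars and pectin. At equal mass concentration, peak height reflects the pigment fraction of the powder, so a greater yield need not give a taller band. Two extractions should recover much of the accessible pigment even at 20°C.

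I therefore expect both preparations to peak near 520 nm, within a few nanometres of each other, with broadly similar heights, probably within roughly 20 percent. The 60°C extraction should give somewhat more powder, perhaps with slightly lower absorbance per milligram, though the direction of that small difference needs measuring.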